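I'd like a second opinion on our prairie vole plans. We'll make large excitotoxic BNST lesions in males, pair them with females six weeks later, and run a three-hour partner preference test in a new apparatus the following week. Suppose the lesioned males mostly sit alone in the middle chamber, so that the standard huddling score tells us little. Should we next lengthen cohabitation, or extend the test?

I would first find out what the sitting is. You will have destroyed a largely inhibitory region and waited weeks. Cells that it once restrained can become hyperexcitable, and the resulting seizures, along with the depressed activity afterwards, can look like withdrawal.

In male mice, chronic removal of GABAergic neurons from the BNST or central amygdala can bring on epilepsy in one to two months, probably through unrestrained activity in the posterior basolateral amygdala. Unfamiliar surroundings appear to precipitate the attacks. Your lesion would remove the corresponding cells, though whether voles respond alike is an open question. If they do, you could mistake seizures for failed bonding, and longer sessions wouldn't separate the two.

Check for ictal and postictal immobility before changing either duration. Review the footage blind, including transfers, for head nodding, clonus and falls, and look for unexplained deaths. Then record synchronized video-EEG in lesioned and sham voles for several home-cage days and right through transfer and testing. Seizure-related sitting should coincide with discharges or the flattening after them. Analyze huddling with and without those periods, bearing in mind that a short negative recording can't exclude sporadic or deep seizures.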